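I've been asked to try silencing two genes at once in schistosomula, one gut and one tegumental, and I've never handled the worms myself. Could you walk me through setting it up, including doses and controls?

I'd soak the larvae in both dsRNAs together, which is gentle, easy for a beginner and usually enough for both tissues in newly transformed S. mansoni. Have someone experienced supervise the transformation, because cercariae penetrate skin, and practise one culture first.

Make a 300 to 600 bp dsRNA for each gene, checking for off-target matches. Vortex chilled cercariae to remove tails, separate the bodies on Percoll and wash well. Culture about 500 per well in 1 ml of Basch medium with antibiotics and 2 to 5% heat-inactivated serum, at 37 °C in 5% CO2.

Add 30 µg/ml of each dsRNA. Run each single knockdown, the double, an irrelevant control such as mCherry, and untreated larvae, topping up with irrelevant dsRNA so all treated wells get 60 µg/ml. Include cathepsin B1 as a positive control. Use triplicate wells and eventually three independent batches.

Replace half the medium every two or three days, replenishing the dsRNA. Let the larvae settle first, as they're easily aspirated. Dark, granular, motionless ones are usually dead.

Harvest on day 7 and measure both transcripts in every group, using qPCR primers outside the dsRNA regions and two reference genes. Aim for at least 70% knockdown. If the tegumental gene resists, try a second fragment, then electroporation (one 20 ms square pulse, 125 V, 4 mm cuvette). Keep both dsRNAs in the medium afterwards, since continued soaking seems to do most of the silencing, especially in the gut. The benefit of a pulse varies between labs, so check it against soaking alone. If the tegumental knockdown weakens only in the double, reduce the gut dsRNA.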